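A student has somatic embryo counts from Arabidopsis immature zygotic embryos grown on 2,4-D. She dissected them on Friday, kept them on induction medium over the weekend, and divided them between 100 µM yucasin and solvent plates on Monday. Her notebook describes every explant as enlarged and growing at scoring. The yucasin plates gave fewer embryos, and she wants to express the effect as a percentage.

Only living explants produce embryos, so yield per plated explant is Y = S × E, where S is the surviving fraction and E is embryos per survivor. Plating directly onto yucasin after dissection can reportedly drive S to zero, hiding E entirely. That is why an inhibitor-free first day is needed.

Her explants had three such days and all kept growing, so S = 1 in both groups and Y = E. The ordinary calculation therefore holds: percentage reduction = 100 × (1 − treated yield / control yield), for treatment beginning on day 3.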